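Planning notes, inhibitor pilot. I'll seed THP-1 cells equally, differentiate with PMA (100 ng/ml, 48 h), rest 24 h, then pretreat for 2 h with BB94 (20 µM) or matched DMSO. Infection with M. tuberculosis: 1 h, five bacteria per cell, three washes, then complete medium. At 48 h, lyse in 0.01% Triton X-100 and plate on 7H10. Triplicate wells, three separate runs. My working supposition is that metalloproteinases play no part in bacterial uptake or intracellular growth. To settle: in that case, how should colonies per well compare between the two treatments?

Your colony count reflects the viable bacteria recovered from each well, so it depends on how many macrophages remain as well as on uptake and growth within them. BB94 could therefore lower counts by reducing host cell numbers. However, after 48 hours of PMA and a day's rest, THP-1 cells have largely stopped dividing, leaving little proliferation to inhibit. A twofold drop would require losing something like half the monolayer. That is unlikely from a two-hour pretreatment with 20 µM batimastat, which is generally well tolerated by cultured cells, and your vehicle control covers the DMSO.

A direct effect on the bacteria could also mimic a host effect, since hydroxamates can inhibit bacterial metalloenzymes. As written, though, the bacteria meet the full concentration for at most an hour before three washes and fresh medium. Substantial killing in that time is improbable, and carryover onto the agar should be negligible.

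If your supposition holds, you should see about the same number of colonies per well with BB94 and DMSO, with a ratio near one and no consistent direction across the three runs. A nuclear count in parallel wells would readily confirm equal cell retention. Because you remove the inhibitor, equal counts would show that pretreatment has no net effect at 48 hours. Extending that conclusion to metalloproteinase activity throughout intracellular growth would require keeping BB94 in the medium.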